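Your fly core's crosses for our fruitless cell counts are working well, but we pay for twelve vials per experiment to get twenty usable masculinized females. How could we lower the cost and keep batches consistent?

The biggest saving is likely to come from making more of the offspring the right genotype. Twenty females from twelve vials is fewer than two per vial, while a healthy vial gives roughly 50 to 100 adults. With both fru alleles balanced and the driver and reporter each heterozygous, only about one egg in 32 is a female you can use, which is close to your yield. Making the driver and reporter homozygous in the parent stock raises that to one in eight, so three or four vials could do the job. It takes two or three months to build and check, and the insertions must be healthy as homozygotes, but the experimental genotype stays the same.

Before paying for that, ask us to tally one batch by total adults, correct females and usable brains. Plenty of adults but few correct females favors rebuilding the stock. Few adults calls for younger or more parents, while losses after sorting point to dissection or staining.

For an immediate saving, I'd set up four crosses, each with eight to ten virgins and four or five males, and transfer the parents twice at two to three day intervals. That still uses twelve vials but needs only a third as many crosses, so it helps most with setup labor. If the charge is mainly per container, two or three bottles with about 25 virgins each may be cheaper. Sorting the offspring yourselves is another option if you have the time.

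For consistency, fix the parent age and number, laying period, food and cross direction, rear at 25°C, and dissect at four to seven days. Include control males and females in every staining run. Keep the same fru allele combination, since substituting a wild-type chromosome to boost yield could change your counts, and keep backup copies of the parent stocks. Run the cheaper scheme alongside the current one once, with blind counts, before switching over.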